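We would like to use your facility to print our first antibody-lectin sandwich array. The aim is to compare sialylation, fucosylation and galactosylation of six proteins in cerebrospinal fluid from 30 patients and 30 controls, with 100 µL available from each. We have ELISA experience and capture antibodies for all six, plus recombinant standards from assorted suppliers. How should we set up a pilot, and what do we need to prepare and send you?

Start with two or three slides and pooled CSF, keeping the 60 study samples untouched. The main hurdle is that lectins bind the capture antibodies' own glycans, so the pilot must show that each protein gives signal above that background.

We suggest printing all six antibodies in triplicate in each subarray, alongside nonimmune IgG, buffer and a biotinylated positive control. Compare untreated slides with slides whose antibody glycans have been periodate oxidised and hydrazide blocked, checking that capture survives.

Please prepare:

- About 50 µg of each antibody at 0.5 to 1 mg/mL in PBS, free of BSA, gelatin, glycerol and Tris. Check final amounts with us before shipping.
- A few micrograms of each standard, with its expression host. E. coli products are unglycosylated negative controls, while CHO products lack α2,6 sialic acid, so neither represents CSF glycosylation. Yeast products may bind the galactose lectin ECL despite lacking galactose. This isn't consistent, so test any in the pilot before using them as negatives, or your cutoff could hide real positives.
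- About 1 mL of pooled spare or commercial CSF, aliquoted on dry ice.
- A biotinylated detection antibody for each protein, recognising a separate epitope, plus expected CSF concentrations.

Use one biotinylated lectin per subarray: SNA for α2,6 sialic acid, MAL-I for α2,3, AAL for fucose and ECL for exposed galactose. Block with a carbohydrate-free blocker, incubate CSF overnight at 4 °C at 1:2, 1:5 and 1:20, then apply lectins at 1 to 10 µg/mL for an hour, followed by fluorescent streptavidin. Include a no-sample well for every lectin and a sialidase control, which should lower SNA and raise ECL.

Volume will probably decide the design. At 40 µL per well and 1:5 dilution, four lectins and one protein measurement in duplicate consume 80 µL. That protein measurement matters because more captured protein can mimic more glycosylation.

Move on when signals titrate, reach about three times the blank and replicate within 20%. Any protein that is too scarce may need its own lectin ELISA. For the main study, mix patients and controls on every slide and flag blood-contaminated samples, since plasma glycoproteins can dominate.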